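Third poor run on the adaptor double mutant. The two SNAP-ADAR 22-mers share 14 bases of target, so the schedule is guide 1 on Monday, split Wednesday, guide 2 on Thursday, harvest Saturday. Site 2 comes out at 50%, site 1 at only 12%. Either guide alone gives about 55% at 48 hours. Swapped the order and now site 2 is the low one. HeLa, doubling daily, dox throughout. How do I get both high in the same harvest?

Put both guides in one transfection mix and harvest at 48 hours. Your swap shows that the earlier edit fades as the guide dilutes and the mRNA turns over. The overlap probably doesn't call for staggering, since short SNAP-ADAR guides seem to bind briefly and leave the edit behind, freeing the site for the other guide.

Induce for 24 hours and use each guide at its validated dose. For a protein readout, redose both at 48 hours and assay at about 72, later for a stable protein.

Pairs may differ, so also run each guide with a non-overlapping SNAP-ADAR guide at the same total dose. If editing drops with any partner, enzyme or delivery is limiting, so titrate the dose.

If only the overlapping pair suffers, try a 24-hour stagger with no split, harvesting a day after the second guide. Or use one guide of about 30 nucleotides, with a C opposite each target A, your usual modification gap around each, and 2'-O-methyls opposite bystander adenosines. If one site lags, shift it a few bases or try a bis-benzylguanine version.

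Check by amplicon sequencing, because Sanger peaks won't show whether both edits share a transcript.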